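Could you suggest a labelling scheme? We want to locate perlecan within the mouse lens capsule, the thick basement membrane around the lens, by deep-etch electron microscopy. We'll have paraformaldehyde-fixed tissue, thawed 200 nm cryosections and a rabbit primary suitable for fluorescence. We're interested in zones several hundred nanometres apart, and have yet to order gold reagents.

I'd start from the fact that your target is encased in tough material. A procedure acts only on what it can contact, so enclosed molecules tend to be passed over. When RNA is purified from sputum, bacterial DNA escapes the DNA-removal column, probably because sturdy cell walls still surround it.

Your capsule may similarly separate bound primaries from bulky gold, making perlecan-rich zones look bare. Gold secondaries can barely label agrin in kidney basement membrane despite good fluorescence. That evidence covers one protein, so for the lens it's a suspicion to test.

Order for three layers: your primary, unconjugated goat anti-rabbit IgG as a bridge, and 12 nm gold anti-goat. Block in 2% IgG-free BSA and apply the primary overnight at 4°C. Try the bridge for two to three hours, then gold at about 1:15 for two hours, washing after each. The extra 10–15 nm of linkage won't blur your zones. Include no-primary and no-bridge controls, and count a two-layer section to see whether the bridge helps.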